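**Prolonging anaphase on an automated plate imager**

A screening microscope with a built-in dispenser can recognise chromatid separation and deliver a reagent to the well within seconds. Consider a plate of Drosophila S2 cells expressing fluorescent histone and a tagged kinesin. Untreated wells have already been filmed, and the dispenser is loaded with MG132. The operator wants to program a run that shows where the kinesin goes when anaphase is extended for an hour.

Program the dispenser to fire while the cells are still in metaphase. Arrest requires proteasome inhibition to take hold after enough securin has been destroyed for separation, but while some cyclin B remains. S2 cells respond so slowly that even instant delivery at separation is roughly 30–60 minutes late, and they exit normally.

Store many metaphase positions in drug-free medium, without preferring cells about to separate. Acquire a baseline, dispense MG132 to 20 µM, and log the time for each well. Leave the drug in and revisit positions about every five minutes for at least two hours.

Use the separation detector to select cells afterwards. Subtract each well's dispensing time from each cell's onset time, and retain values of about 30–60 minutes. Earlier cells generally exit, while those still in metaphase after an hour will probably stay there. Confirm that retained chromatids remain separated and condensed, without nuclear reformation, long after controls exit.

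This interval rests on few cells at one dose, so verify it on the first plate. Because Cdk1 stays active, compare kinesin localisation with untreated anaphases.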